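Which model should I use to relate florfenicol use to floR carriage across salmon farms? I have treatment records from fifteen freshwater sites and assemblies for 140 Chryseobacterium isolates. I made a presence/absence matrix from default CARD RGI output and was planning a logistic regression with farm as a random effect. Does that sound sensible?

Rebuild the matrix using `rgi main` with `--include_loose` before fitting anything. CARD's bitscore cutoff can relegate a complete, 99%-identical floR to Loose, which default output drops. A farm dominated by that variant would look free of the gene, distorting your association.

As provisional filters, require at least 80% identity, 80–120% of reference length and an alignment covering most of the reference. Screen all assemblies with ResFinder too, keeping inexact matches, and resolve conflicts by alignment. How often carriers are missed is unclear, so compare the two matrices. Your model is then reasonable.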